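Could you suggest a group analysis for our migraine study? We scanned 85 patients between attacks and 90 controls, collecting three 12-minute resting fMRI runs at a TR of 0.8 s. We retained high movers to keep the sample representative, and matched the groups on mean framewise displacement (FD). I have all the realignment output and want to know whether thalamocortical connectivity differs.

Identical mean FD can come from steady jitter, slow swells or rare jerks, and these need not affect connectivity alike. Your matching establishes only similar average displacement.

First, calculate twelve features per run. Seven describe the FD distribution: mean, median, standard deviation, skewness, log maximum, and fitted gamma shape and log scale. Three are the Hurst estimates returned by MATLAB's wfbmesti. Two come from a maximal overlap wavelet transform. At your TR, use the fraction of variance in levels 4–6 (about 0.01–0.08 Hz) and the log ratio of variance in levels 1–3 to level 7.

Next, average each person's runs, standardize, and run principal component analysis, checking that split halves give similar loadings. Test diagnosis against the features and components, and include the first five scores as covariates.

Most importantly, regress those scores from connectivity and try predicting what remains from the features, using partial least squares with permutations. Keep adding components while prediction beats chance, as the evidence for five is preliminary.

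Present the thalamocortical effect with mean FD alone and with the components. A surviving effect could still reflect breathing or global signal differences.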